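Four clock neurons on each side of a fly's brain keep glowing despite a repressor, GAL80, meant to switch their marker off. The repressor's promoter is reportedly active in them, but they probably make too little. Anyone trusting the expected pattern would wrongly rule them out of a behavioral effect. Any tool can skip an entire subgroup of its supposed targets.

Our tracing users should keep this in mind for requests like the following.

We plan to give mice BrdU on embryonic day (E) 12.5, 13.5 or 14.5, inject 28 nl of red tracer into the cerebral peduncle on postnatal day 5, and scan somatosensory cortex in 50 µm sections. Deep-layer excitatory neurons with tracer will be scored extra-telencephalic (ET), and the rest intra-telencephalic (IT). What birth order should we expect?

This scoring assumes complete coverage, and any skipped subgroup is automatically given the opposite identity. The injection corresponds to the repressor, and the E12.5 cohort to the glowing neurons. Small peduncle injections label mainly E13.5 births and almost no E12.5 neurons, which also lack callosal labeling. Expect IT neurons to appear, misleadingly, to come first.

Extra repressor may help in flies, but extra subcortical tracer is untested here. We advise labeling IT neurons directly, while their transient callosal axons remain. On day 5, saturate the corpus callosum with 0.5% fluorescent cholera toxin B, using two sites of about 460 nl each. Count positive cells contralaterally on day 10, and list neurons that neither route labels separately.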